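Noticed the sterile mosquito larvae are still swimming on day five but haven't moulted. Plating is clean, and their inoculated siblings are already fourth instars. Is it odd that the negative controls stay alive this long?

No, that is just what good negative controls look like. Under standard rearing conditions, germ-free larvae feed and swim but remain first instars, often surviving for a week or two, depending on species, diet and temperature. They lack the support that live microbes provide for growth, notably B vitamins such as riboflavin, but can get by for some time without growing. With clean plates and siblings already in the fourth instar, your assay is working.

Carry on as planned, with three routine checks:

1. Keep the controls until the experiment ends, recording survival and instar separately. Head capsule width and shed skins are better evidence of moulting than body length.
2. Plate their water again at the end, along with a few homogenised larvae, and hold the plates for several days to catch slow growers.
3. Top up evaporation with sterile water and avoid adding food they aren't eating. Handle these wells before the inoculated ones.

The signs to investigate would be cloudy water or controls starting to moult, which usually mean contamination, although very rich diets kept in the dark can support germ-free growth.

If you have spare larvae, add your usual bacteria to a few now. Most should resume growing within a few days, which neatly shows that the arrest comes from missing microbes rather than damage during egg sterilisation.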